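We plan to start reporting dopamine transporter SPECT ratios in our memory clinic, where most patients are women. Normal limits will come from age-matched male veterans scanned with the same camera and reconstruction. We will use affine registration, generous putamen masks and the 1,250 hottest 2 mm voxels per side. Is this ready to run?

Most people would ask whether the normal limits transfer between cameras, but yours share one.

What does differ is the build of the two populations, and a score sensitive to structure can pass that off as the property being tested. A legume gel can seem to have a weak protein network, probably just because it holds bubbles.

Your patients will generally have smaller heads than the veterans. As striatal volume follows intracranial volume^0.4, registration will leave their striata oversized, and a fixed count will sample only the peak uptake. Their ratios will be inflated, so you could miss early disease.

Make these changes first. Compute DET, the native-to-template affine determinant, and verify that small heads get large values. Set the count to round(1250 × DET^0.6), with masks that comfortably exceed it. Then recalculate the veterans' limits that way, expecting them to drop, and confirm that their ratios depend less on DET than before.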